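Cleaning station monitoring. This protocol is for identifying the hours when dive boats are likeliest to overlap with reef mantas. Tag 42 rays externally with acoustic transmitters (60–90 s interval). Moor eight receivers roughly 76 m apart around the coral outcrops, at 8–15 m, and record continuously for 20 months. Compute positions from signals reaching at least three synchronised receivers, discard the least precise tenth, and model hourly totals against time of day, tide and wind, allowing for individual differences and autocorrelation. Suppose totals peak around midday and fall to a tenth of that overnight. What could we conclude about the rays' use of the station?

The first thing I would ask is whether the receivers hear as well at night as by day. Snapping shrimp and other reef animals are often louder after dark, which shortens detection range. Requiring three receivers amplifies that loss, and your precision filter could remove more night positions too. Modelling tide and wind would not correct it.

However, the loss would have to be severe to explain a tenfold fall. As a rough illustration, with eight independent receivers, the chance of each hearing a transmission would have to drop to about 15% for only a tenth of transmissions to yield positions. Even with just four usefully placed receivers, it would have to drop to about 30%. At 76 m spacing, a ray inside the array should be within roughly 100 m of several, while tags suitable for mantas typically carry a few hundred metres. Noise could exaggerate the contrast, but is unlikely to create it. The filter removes only a tenth of all positions, so it could not turn an even daily pattern into this one either. You can check the remaining bias by plotting hourly detections of the fixed transmitters normally used to synchronise the array.

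The pattern also makes biological sense, since cleaner wrasse work in daylight and shelter at night, when mantas often feed elsewhere.

You could therefore conclude that the tagged rays use the station area mainly by day, with a peak around midday, and that late morning to early afternoon is when dive boats are likeliest to overlap with them. Treat tenfold as an approximate contrast in time spent within the array, since the totals combine the number of visits with their length and do not show cleaning itself.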